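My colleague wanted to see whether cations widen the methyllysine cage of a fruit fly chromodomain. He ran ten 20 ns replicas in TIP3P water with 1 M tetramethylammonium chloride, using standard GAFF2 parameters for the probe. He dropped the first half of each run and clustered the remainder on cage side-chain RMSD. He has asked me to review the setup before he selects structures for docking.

The setup is reasonable, and he can proceed with the parameters he has.

At this concentration, the concern would be aromatic probes stacking on one another, which can happen even when they carry a net charge. That reduces the number available to enter the cage, and it is the reason for sometimes adding a repulsive dummy atom at each ring centre. His probe, however, is tetramethylammonium, a small aliphatic ion. It has no ring and cannot π-stack, so that correction has no role here. Its contacts with the cage's aromatic residues are exactly what he wants to sample.

He should now inspect the small conformational clusters as well as the large ones, since closed cages usually account for most frames. Pocket volume, cross-cage distance and a look at each representative will identify open candidates. He can then dock known ligands, seeking poses within 2 Å RMSD of their crystallographic positions. A separate series with a neutral probe such as acetonitrile would be a useful complement, since it may expose other conformations.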